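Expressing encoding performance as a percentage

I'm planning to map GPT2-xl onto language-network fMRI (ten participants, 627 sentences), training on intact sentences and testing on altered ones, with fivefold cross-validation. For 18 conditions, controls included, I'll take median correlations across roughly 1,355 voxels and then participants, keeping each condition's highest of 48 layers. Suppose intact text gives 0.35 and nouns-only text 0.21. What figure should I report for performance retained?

An encoding model learns a mapping from one layer's representations to each voxel's responses, and its held-out correlation measures how well that mapping predicts new sentences. Testing on altered text shows how much of that prediction survives the alteration.

Keeping the highest of 48 layers adds a little optimism, since the maximum benefits from chance. To change your percentage much, that gain would have to be several hundredths of a correlation unit. Here each score draws on 627 sentences and is then summarized over about 1,355 voxels and ten participants. Neighbouring layers are also very similar and are scored against the same data, so they offer far fewer than 48 independent chances. A rough allowance is 0.01 or less, and both conditions receive it. Subtracting that from each gives 0.20/0.34, or 59%, against an unadjusted 60%. The winning layers may differ, but the same rule applies to both conditions, so you are comparing the best prediction available from each.

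Report 60%, from 0.21/0.35. You could write: "Nouns-only text retained 60% of intact-sentence prediction performance (median r = 0.21 versus 0.35, using the best layer for each condition)."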